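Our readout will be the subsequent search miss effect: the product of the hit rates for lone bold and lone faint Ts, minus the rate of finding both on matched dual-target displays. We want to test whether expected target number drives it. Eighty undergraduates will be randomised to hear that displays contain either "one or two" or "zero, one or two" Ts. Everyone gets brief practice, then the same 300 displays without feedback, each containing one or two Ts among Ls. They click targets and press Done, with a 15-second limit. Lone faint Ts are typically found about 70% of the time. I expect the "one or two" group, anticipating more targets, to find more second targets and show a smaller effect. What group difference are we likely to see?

The prediction requires the groups to hold different expectations when deciding whether to keep looking for a second T. Once someone has found a T, however, zero is ruled out, and both instructions leave the same possibilities of one or two. If participants treat the stated options as equally likely, the groups expect 1.5 and 1 targets on average, but have identical odds of two versus one. They might weight the options differently, but nothing in the wording gives either group a clear reason to persist longer after a first find.

The instructions do differ while nothing has been found. The "one or two" group knows that a T must be present and should keep searching, whereas the other group can reasonably press Done. This should matter little on displays containing a bold T, which will usually be found quickly. It should matter most for lone faint Ts, where 70% accuracy leaves room for improvement.

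That hit rate is part of the baseline. For illustration, suppose both groups find 95% of lone bold Ts and both targets on 55% of dual displays. A lone faint hit rate of 70% gives an effect of 11.5 percentage points. If guaranteeing a target raises that rate to 80%, the effect becomes 21 points, with no change in second-target detection.

Could experience erase the difference, given that no display is empty? Without feedback, a missed lone T looks just like an empty display, so the belief in zero targets can survive all 300 trials. The time limit is a more plausible constraint, since extra persistence cannot help if most misses are already timeouts. That would shrink the difference without reversing it, and with 40 people per group a small difference could go undetected.

I would therefore expect a larger measured effect in the "one or two" group, opposite to your prediction, with similar rates of finding both targets. Report the lone faint and dual-target rates separately, because such a difference would most likely reflect a raised single-target baseline and say little about whether expecting a second target helps people find it.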